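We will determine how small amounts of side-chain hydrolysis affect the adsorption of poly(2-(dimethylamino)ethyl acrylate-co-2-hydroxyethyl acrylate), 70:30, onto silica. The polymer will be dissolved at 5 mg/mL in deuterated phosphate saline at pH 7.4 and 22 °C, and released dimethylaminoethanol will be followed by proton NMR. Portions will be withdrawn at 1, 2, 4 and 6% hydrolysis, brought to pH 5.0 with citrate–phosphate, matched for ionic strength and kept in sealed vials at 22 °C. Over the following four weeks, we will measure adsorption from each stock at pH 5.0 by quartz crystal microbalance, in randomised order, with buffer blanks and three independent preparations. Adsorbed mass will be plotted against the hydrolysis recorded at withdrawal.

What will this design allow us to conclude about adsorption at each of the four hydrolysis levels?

The horizontal axis records the polymer at withdrawal, whereas the microbalance sees it up to four weeks later. The design therefore depends on pH 5.0 stopping hydrolysis. Acidification should slow it considerably, because less hydroxide and less unprotonated amine are available, but the esters remain in water at 22 °C beside charged groups that favour their cleavage. Even a hundredfold slowing would make four weeks equivalent to nearly seven hours under the original conditions. For a polymer this labile, with levels only one or two percentage points apart, that could matter. Each stock may contain more acrylic acid units than its label states, with the largest proportional error at 1%.

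Sealing the vials prevents evaporation but does not stop this reaction. Randomisation keeps storage time from being systematically tied to level, yet turns the drift into scatter without removing the average shift. All three preparations will age similarly, so their agreement would offer little reassurance, and buffer blanks contain no polymer to reveal the change.

The stocks also contain released dimethylaminoethanol, which could compete for silica. At roughly 1.5 mM or less in matched saline, however, it is unlikely to displace a chain bound at many points. Another possibility is that silica selects the least hydrolysed chains, leaving a layer unrepresentative of the solution. I expect that effect to be modest, since nearly all the cationic groups remain at these conversions and every chain should still be strongly attracted.

As written, the study can compare stocks withdrawn at four stages and subsequently stored, and it may preserve their order. It cannot establish adsorption at 1, 2, 4 and 6% hydrolysis. I am confident of that limitation, although the actual drift is uncertain. I recommend taking a proton NMR spectrum of each stock on the day of its adsorption run and plotting adsorbed mass against that value, with the earliest stocks run promptly so that the lowest levels are represented.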